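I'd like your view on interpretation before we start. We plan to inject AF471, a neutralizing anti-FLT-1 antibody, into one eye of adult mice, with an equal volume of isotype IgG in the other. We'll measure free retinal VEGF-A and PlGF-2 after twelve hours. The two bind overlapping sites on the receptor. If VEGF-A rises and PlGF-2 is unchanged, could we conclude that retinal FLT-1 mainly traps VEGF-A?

A referee's first thought will be needle injury, but your control eye receives the same injection.

The weaker link is that you would be comparing two reserves through their responses to one treatment. Leaving turnover aside, each response is the product of two unknowns, the size of the reserve and the efficiency of its release. You can rank reserves that way only if you know something about the efficiencies.

With your antibody there is reason to think that they differ. On recombinant receptor fixed to a plate, AF471 dislodges mouse VEGF-A but no detectable PlGF-2. Neither the mechanism nor the extent in tissue is known. Your supposed result could therefore arise even in a retina whose FLT-1 is loaded with PlGF-2, and you would be dismissing a ligand that may matter.

Shared sites don't mean shared release by a neutralizing antibody. Before reading anything into unchanged PlGF-2, test displacement under your conditions. Give FLT-1-coated wells each ligand at 2 ng/ml for two hours, then six hours with the same ligand concentration plus isotype or AF471, titrated around the expected retinal exposure. Wash and compare retained ligand. Separately, check that AF471 doesn't shift either ELISA's standard curve and that excess receptor lowers the signal.

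If only VEGF-A is displaced, report its rise as support for sequestration and PlGF-2 as inconclusive. To resolve PlGF-2, measure its complexes or deplete FLT-1 genetically.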